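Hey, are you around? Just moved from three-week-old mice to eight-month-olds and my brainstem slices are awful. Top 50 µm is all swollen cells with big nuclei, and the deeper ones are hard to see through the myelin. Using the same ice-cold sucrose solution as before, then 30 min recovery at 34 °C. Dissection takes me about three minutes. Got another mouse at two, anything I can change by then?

The best change by two is to perfuse transcardially, if your protocol covers it, and add an NMDG recovery. Older tissue tolerates hypoxia and sodium loading poorly. Under deep anesthesia, run 20 to 25 mL of cold, carbogenated cutting solution through, then get the brain out without stretching the brainstem.

The solution is, in mM, 92 NMDG, 2.5 KCl, 1.25 NaH2PO4, 30 NaHCO3, 20 HEPES, 25 glucose, 2 thiourea, 5 sodium ascorbate, 3 sodium pyruvate, 0.5 CaCl2 and 10 MgSO4, at 300 to 310 mOsm. Bring it to pH 7.3 to 7.4 with HCl before adding the divalents. Perfuse and cut in it, recover in it for 10 to 12 minutes at 34 °C, then rest the slices in room temperature ACSF for an hour. Time the warm step, as overrunning harms them. Without NMDG, perfuse with your sucrose solution plus ascorbate and pyruvate.

Myelin also drags on the blade, so use a fresh one at about 0.03 to 0.05 mm/s, and cut at 180 to 200 µm for visibility. Inspect the first slice straight away: a torn surface implicates the cutting, while swelling that develops later implicates recovery.

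If the surface is still poor, realign your infrared optics and patch just beneath the damage with a little extra positive pressure.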